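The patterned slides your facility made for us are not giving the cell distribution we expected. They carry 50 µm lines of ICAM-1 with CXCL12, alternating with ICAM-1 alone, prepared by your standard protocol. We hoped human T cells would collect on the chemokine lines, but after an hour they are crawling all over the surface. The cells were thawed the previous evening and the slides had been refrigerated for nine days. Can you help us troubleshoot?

The likeliest explanation is that the cells are responding without accumulating. CXCL12 stimulates T cell crawling on ICAM-1, and with ICAM-1 everywhere, little holds them on a line. Their movement suggests that both the cells and the ICAM-1 are fine. Try filming for 20 minutes from plating at 37°C, with a frame every 15 to 30 seconds, and compare speed, time spent on each line type and turning at borders.

The next possibility is that CXCL12 has spread, washed off or lost activity during nine days of storage. Stain a spare slide for CXCL12 alongside a fresh one, and run cells on both, since staining does not prove activity. If fresh slides work better, use them within a day. Rinse before seeding and use medium with 0.5% BSA, as serum can degrade or displace the chemokine.

Weak responsiveness after thawing is less likely following an overnight rest. You can check it with CXCR4 staining or a transwell assay using 100 ng/mL CXCL12. Include an ICAM-1 only surface and cells treated with AMD3100 in your next run to show whether the crawling depends on chemokine.

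If you need cells to collect on the lines, the better design is ICAM-1 plus CXCL12 alternating with a nonadhesive background, compared with equivalent lines lacking chemokine.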